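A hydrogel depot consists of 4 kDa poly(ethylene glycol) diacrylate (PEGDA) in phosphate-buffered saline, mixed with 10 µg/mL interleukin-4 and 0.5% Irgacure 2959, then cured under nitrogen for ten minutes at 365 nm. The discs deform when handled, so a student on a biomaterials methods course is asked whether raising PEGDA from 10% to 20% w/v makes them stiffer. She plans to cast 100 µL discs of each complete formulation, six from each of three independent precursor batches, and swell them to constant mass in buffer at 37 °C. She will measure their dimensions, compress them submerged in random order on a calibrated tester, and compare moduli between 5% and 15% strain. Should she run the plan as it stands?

The comparison depends on how much PEGDA becomes load-bearing network, so the first concern is whether curing could fail in a way that misleads her. Oxygen consumes radicals, but she cures under nitrogen. Irgacure 2959 absorbs weakly at 365 nm, so light should penetrate a disc a few millimetres thick fairly evenly. Interleukin-4 could react with radicals or become attached to the network, but it is present at under 1 µM against roughly 50 to 100 mM acrylate, far too little to alter crosslinking appreciably. Damage to the protein would matter for a claim about delivery, whereas her question concerns stiffness alone.

Some chains will form loops, dangle or remain unattached, probably in different proportions at the two concentrations. Free chains can then wash out while the network takes up water. These differences are part of the effect of changing the formulation, and swelling to constant mass lets her compare the resulting materials. The ester links can hydrolyse, but at neutral pH this should be slow beside the hours to days needed for equilibration.

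At the tester, unequal swelling could distort stress and strain if she relied on mould dimensions, but she measures the swollen discs. Submersion prevents drying. Water can also leave under load, although redistribution over millimetres is slow compared with an ordinary compression ramp, and is unlikely to mask the substantial increase expected from doubling the polymer content. The 5% to 15% window reduces the influence of initial contact and compares both gels over the same modest deformation. Calibration and random order cover instrument bias and drift.

Finally, discs from one precursor share its preparation errors, but three independent batches provide real replication, reasonable for the large difference expected. None of these concerns undermines the comparison, and the 20% gels will probably prove stiffer. She should run the plan as it stands.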